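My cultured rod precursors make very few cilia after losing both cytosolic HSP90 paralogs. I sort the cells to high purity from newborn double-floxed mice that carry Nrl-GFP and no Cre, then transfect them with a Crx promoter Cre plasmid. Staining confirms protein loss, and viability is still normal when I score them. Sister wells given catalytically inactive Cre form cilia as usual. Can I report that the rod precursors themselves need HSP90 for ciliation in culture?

Yes, the usual comparison with sister wells supports that reading. Attribution becomes difficult in animals carrying the 12-kb Crx-Cre transgene, which also deletes essential genes in pigment epithelium and brain. There you would want the 219-kb BAC-Crx-Cre. Your cells first meet Cre after purification, so those other tissues never undergo deletion and cannot explain the defect. Keep your plasmid. Score the ciliated fraction of living, transfected cells with the treatments masked, repeat with independent cell preparations, and compare active with inactive Cre as paired measurements within each preparation.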